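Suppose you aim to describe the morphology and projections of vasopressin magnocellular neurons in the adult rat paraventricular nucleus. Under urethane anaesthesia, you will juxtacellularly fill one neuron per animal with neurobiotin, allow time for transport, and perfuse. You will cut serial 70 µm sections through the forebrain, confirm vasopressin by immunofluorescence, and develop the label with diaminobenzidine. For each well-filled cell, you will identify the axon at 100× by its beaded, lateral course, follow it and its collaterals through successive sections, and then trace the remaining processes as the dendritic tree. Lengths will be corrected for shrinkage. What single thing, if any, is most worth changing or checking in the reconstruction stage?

Filling one neuron per animal largely removes doubt about which cell a distant fibre belongs to, and an accidental second fill should reveal itself as a second soma. Immunofluorescence establishes peptide identity, serial sections preserve continuity, and shrinkage is already corrected. Neurobiotin may fade before the farthest terminals, but fading is usually recognizable and simply makes the measured length a lower bound.

The assignment of processes is more vulnerable. Magnocellular dendrites can be varicose and can run laterally, so beading and initial direction do not uniquely identify an axon. For the main axon, serial tracing should settle the matter, since a fibre that arches around the fornix and descends towards the median eminence is hard to mistake.

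However, finding that axon does not establish that everything left over is dendrite. That step assumes one axon per cell. Magnocellular axons commonly arise from dendrites, and a second axon with its own origin would never be encountered while following the first and its collaterals. It would be traced accurately and entered as a long dendritic branch, inflating dendritic length while erasing a projection, possibly one to a target outside the hypothalamus. Because every labelled process would be accounted for, the reconstruction would look complete.

Multiple axon-like processes appear to have been described in these neurons, although that point rests on recollection and their frequency is uncertain. With so few cells obtainable, even occasional misassignment would distort both of the study's main descriptions, whereas avoiding it requires little additional tracing.

The risk most worth removing is therefore that a second axon is counted as dendrite by default. Every process, including branches from dendrites, should be traced to its end before being classified by its own calibre, taper, spines and destination, with more than one axon allowed per cell and ambiguous processes reported as such.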